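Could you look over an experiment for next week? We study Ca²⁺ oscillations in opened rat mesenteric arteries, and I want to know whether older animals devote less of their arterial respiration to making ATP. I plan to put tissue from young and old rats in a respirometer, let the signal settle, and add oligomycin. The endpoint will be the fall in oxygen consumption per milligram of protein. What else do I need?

Your design suits the question. Oligomycin needs extra care in these arteries when it suppresses K⁺-evoked Ca²⁺ oscillations and someone takes that as evidence of ATP dependence. It inhibits them at least partly by raising reactive oxygen species (ROS). Labs differ on this, so that experiment calls for a local check with the mitochondrial antioxidant MitoTEMPO and a total ROS measurement.

Your endpoint, however, is ATP-linked oxygen consumption. That readout follows from blocking the ATP synthase, whatever suppresses the oscillations, so you need no antioxidant groups.

1. Calibrate the oxygen sensor, and use the same buffer and temperature for both ages.
2. Record stable basal respiration.
3. Add enough oligomycin that a further addition lowers the rate no more.
4. Subtract the new steady rate from the basal rate, and divide by protein content.
5. Finish with rotenone and antimycin A to measure nonmitochondrial consumption, so that you can also express the fall as a share of mitochondrial respiration.

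Go ahead, and compare the ages using oligomycin-sensitive respiration as your estimate.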